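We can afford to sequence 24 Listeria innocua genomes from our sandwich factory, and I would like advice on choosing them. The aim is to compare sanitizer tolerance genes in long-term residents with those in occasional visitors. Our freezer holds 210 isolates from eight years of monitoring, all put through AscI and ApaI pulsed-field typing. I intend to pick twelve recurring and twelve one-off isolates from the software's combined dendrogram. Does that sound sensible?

Picking from the combined dendrogram is the usual route, but that tree may contain only isolates with bands from both enzymes. Some L. innocua clones consistently give nothing usable with ApaI. Your most successful resident could be absent from the tree and never reach the sequencer. Rebuild the candidate list first.

1. Compare the tree with your 210 freezer records, and restore every confirmed isolate that has a sound AscI pattern. This matters most.
2. Draw a new tree from AscI alone with Dice coefficients, UPGMA and a position tolerance of 1.5%. Group patterns you cannot distinguish.
3. Tabulate missing ApaI results by group and gel. Gaps that follow a group across gels suggest biology, while gaps confined to a gel suggest technique. Evidence on how common such clones are is limited, so rely on your own count.
4. Retry failures once with new plugs and a proven ApaI-positive control, in addition to the XbaI marker. Repair the run if that control fails, and remake any plug that neither enzyme cuts.
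5. When the control and the plug's AscI digest both succeed, accept a second failure as "ApaI non-typeable". Combine that status, or the ApaI pattern where available, with the AscI pattern to name each pulsotype. Keep untested isolates labeled separately.
6. Classify pulsotypes by a rule set in advance, for example recovery across at least six months. Note single-enzyme calls, and account for any group that qualifies on AscI alone but now drops out.
7. Spread your twelve resident slots across recurring types, including early and late members of non-typeable groups. Their genomes will test whether those groups really hold together. For visitors, avoid isolates sharing a resident's AscI pattern, because they may be relatives.

When interpreting the genes, remember that an apparent resident may instead be arriving repeatedly with an ingredient.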